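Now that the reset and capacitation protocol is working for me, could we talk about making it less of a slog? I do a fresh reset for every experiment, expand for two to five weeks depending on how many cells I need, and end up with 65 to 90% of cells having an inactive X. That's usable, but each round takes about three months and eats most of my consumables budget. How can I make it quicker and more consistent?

Stop resetting for every experiment. Do one large reset and capacitation, bank the cells once X inactivation is established, and start each experiment from a vial. That should cut the lead time from three months to about two weeks.

Fix the expansion time too, since that two to five week window may explain much of your spread. Inactivation can be largely established by the end of capacitation, and longer culture invites erosion. Plot your old percentages against expansion time, then sample weekly from the end of the next capacitation and freeze at the earliest point where they plateau. When you need more cells, thaw more vials instead of growing them for longer.

If you expand in XAF (XAV939, activin A and FGF2), switch to E8. Despite the continued Wnt inhibition, cells in XAF can lose XIST within weeks, while erosion tends to be slower in E8. This may vary by line, so split one batch between the two and count nuclei that have lost both the XIST cloud and the H3K27me3 domain. Don't score by XACT alone, as it can persist on a newly inactivated X.

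I'd aim for 30 to 50 vials of about a million cells, frozen in CryoStor CS10 or your usual medium with 10% DMSO and stored in liquid nitrogen. Freeze some early naïve cells as well, so that replacing the bank only takes capacitation and expansion. Keep the naïve phase short, because prolonged culture encourages chromosomal abnormalities, but expect imprint loss even then.

Validate a thawed vial at the passage you will actually use. Check mycoplasma, copy number and pluripotency, run a pilot differentiation, and score XIST alongside a nascent X-linked transcript such as HUWE1. Set your pass mark beforehand, say 80% with an inactive X. After that, thaw with 10 µM Y-27632 for the first day, use the cells within two or three passages, and fix a coverslip at the start of each experiment to catch drift.

The trade-off is that vials from one bank all represent a single reset. Build up two or three independent banks for your key conclusions, and check allelic skew in each if it matters which X is silent. If you are studying the onset of inactivation itself, start from the naïve bank and capacitate each time, which still saves the reset.

If your current batch is near 90%, freeze the spare cells this week, as you may already have your first bank.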